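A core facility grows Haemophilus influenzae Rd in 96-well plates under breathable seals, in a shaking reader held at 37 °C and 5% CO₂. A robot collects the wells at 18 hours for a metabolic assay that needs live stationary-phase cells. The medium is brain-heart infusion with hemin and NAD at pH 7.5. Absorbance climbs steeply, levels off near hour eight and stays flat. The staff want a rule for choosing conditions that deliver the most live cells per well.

The telling detail is the ten hours between plateau and collection. Cells spend them in broth they have acidified, and absorbance can stay flat while they die.

As a simple model, let the live count peak at P at time t, then decline at rate k. At collection,

C = P × exp[−k × (18 − t)].

Choosing the steepest growth curve mainly shortens t, which does nothing to increase C. Extra starting base can instead raise P or lower k by offsetting acid. The rule is therefore to maximize C itself, searching well above the usual growth pH. In tubes, this species grows well from pH 9.0 and yields around four times the 18-hour viable count obtained from 7.5.

Wells exchange gas differently, and 9.0 is not a proven optimum, so check directly. Fill replicate wells with filtered broth at pH 7.5, 8.5 and 9.0, freshly supplemented and equally inoculated. Plate the robot's samples on three separate days, calculating C = colonies × dilution factor ÷ ml plated. Keep the best start, provided the metabolic assay is unaffected.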